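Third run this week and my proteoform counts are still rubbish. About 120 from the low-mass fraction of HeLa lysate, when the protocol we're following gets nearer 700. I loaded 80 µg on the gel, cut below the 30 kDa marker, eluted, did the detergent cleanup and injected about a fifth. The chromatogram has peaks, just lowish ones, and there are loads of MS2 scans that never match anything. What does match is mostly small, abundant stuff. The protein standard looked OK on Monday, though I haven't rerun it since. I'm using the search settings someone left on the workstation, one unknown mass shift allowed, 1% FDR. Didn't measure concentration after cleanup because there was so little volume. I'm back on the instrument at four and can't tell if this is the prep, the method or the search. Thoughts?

My bet is cleanup losses, since weak signal gives unmatchable spectra and only abundant hits. Before four, search the protocol's raw data with your settings, if available. Getting nearly 700 clears the search.

1. For the prep, run leftover sample on a gel against equivalent starting lysate. If it's faint, redissolve any residue in cold 80% formic acid, dilute tenfold, and inject a larger share promptly.
2. For the instrument, rerun the standard first. If it's weaker than Monday, check the spray and column. If it's fine, compare resolution, injection time and collision energy with the protocol.
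3. For the search, strong unmatched spectra suggest wrong settings. Check the database, activation type, fixed cysteine modifications and N-terminal acetylation.

If there's too little left, pool two or three lanes next time.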